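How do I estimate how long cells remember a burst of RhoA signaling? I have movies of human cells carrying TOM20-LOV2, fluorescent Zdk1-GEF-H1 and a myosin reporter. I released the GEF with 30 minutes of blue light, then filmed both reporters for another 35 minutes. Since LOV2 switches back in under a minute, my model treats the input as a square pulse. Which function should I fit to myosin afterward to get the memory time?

Measure the input first, because it may never have switched off. Your anchor tends to aggregate and recaptures GEF-H1 poorly, so lingering myosin could simply reflect lingering GEF. For each cell, divide the bleach-corrected cytosolic drop in darkness by the rise under light. Fit myosin only where this ratio approaches one and cargo returns to mitochondria, using the measured cargo trace as input, and report exclusions. You may need new movies with moxBFP between coiled-coil linkers separating TOM20 from LOV2. Budget on losing about half even then, though that estimate comes from one cell line.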